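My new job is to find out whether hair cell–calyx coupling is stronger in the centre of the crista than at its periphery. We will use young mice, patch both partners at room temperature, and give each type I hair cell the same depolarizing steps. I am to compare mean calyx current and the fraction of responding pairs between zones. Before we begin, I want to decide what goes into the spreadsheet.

A calyx in this preparation can respond even when the hair cell pipette has lost its seal, and the current looks much like real nonquantal transmission. I therefore cannot count a responding pair as a healthy one. If seals fail more often in one zone, I could mistake a difference in patching difficulty for a difference in coupling.

The first columns must describe the presynaptic electrode, before and after each run. With whole-cell cancellation and leak subtraction off, I will give ±10 mV pulses around −100 mV, then cover −130 to 0 mV in 10 mV steps. I will enter whether the seal exceeds 100 MΩ, whether membrane capacity transients are present, and whether the raw currents show voltage-gated nonlinearity. We use no blockers, so all three must hold. A partly failed seal below the cutoff is out too, however handsome its calyx trace.

I will score these with the calyx channel hidden, list exclusions by zone, and calculate both the means and the responding fractions from passing pairs alone.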